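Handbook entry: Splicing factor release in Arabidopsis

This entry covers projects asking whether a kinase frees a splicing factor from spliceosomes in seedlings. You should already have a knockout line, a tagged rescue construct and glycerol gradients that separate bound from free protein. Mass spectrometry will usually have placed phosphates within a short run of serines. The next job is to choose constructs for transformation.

Those serines may help grip the spliceosome as well as trigger release.

1. Change only the best kinase-consensus serines to alanine, to block the signal while sparing contacts.
2. Transform this construct, overlapping pair mutants and the all-alanine version together. The last may look normal because it detaches without phosphate, so never wait on its result.
3. Compare gradients with wild type and pursue the strongest retention, since severity need not follow substitution count.
4. Compare salt extraction, because loosened binding is an explanation inferred from a single yeast protein.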